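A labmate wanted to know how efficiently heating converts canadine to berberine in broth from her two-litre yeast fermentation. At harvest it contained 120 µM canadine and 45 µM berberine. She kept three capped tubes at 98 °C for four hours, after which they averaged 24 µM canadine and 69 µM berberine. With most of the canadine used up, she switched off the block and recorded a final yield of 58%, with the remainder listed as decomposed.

Her entry needs two corrections. The 58% comes from dividing 69 by 120, which credits heating with the 45 µM present at harvest. The net yield so far is (69 − 45)/120, or 20%.

More important for the amount she takes home, that yield is unlikely to be final. Of the 96 µM canadine consumed, 24 became berberine and 72 remain unexplained. Canadine is lost quickly and berberine forms slowly, so this balance is probably largely intermediates. Leaving the block on for 36 hours can bring roughly a fourfold improvement.

She should set up fresh triplicates with uniform headspace and assay at the start, at four hours, and at every twelve-hour mark through 48 hours. She can stop once berberine is unchanged, within triplicate error, over a long interval. If it gains more than canadine drops during the later intervals, that supports a reservoir of intermediates.

She should then repeat the subtraction using the plateau value. Some broths reach about 80% and others nearer a third, so only that measurement will show how much was really lost.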